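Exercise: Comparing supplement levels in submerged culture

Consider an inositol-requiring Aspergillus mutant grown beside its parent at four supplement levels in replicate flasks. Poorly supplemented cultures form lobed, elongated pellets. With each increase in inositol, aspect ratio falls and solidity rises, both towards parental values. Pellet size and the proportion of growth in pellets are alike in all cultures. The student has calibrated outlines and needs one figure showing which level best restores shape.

A pellet's morphology number depends essentially on the ratio of its solidity to its aspect ratio, raised to the power 1.5. It therefore conceals recovery when the two decline together, as can happen when a pellet becomes rounder while normal hyphae break out over only part of its surface. Such cultures must be ranked on separate measurements, with their edges examined.

In this exercise, solidity climbs as aspect ratio declines. Both changes push the score upwards, so there is no cancellation, and the customary single index is appropriate. Size and pelleted proportion offer nothing further to separate the treatments.

For every pellet, calculate MN = 2√A × S / (√π × D × AR). In this expression, A is projected area, S is that area divided by the convex hull area, D is the greatest diameter, and AR is aspect ratio. Take one mean per flask and graph both strains against inositol concentration, with intervals derived from the replicate flasks. The best level is the one at which the mutant lies closest to its parent, allowing ties where the differences are uncertain.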